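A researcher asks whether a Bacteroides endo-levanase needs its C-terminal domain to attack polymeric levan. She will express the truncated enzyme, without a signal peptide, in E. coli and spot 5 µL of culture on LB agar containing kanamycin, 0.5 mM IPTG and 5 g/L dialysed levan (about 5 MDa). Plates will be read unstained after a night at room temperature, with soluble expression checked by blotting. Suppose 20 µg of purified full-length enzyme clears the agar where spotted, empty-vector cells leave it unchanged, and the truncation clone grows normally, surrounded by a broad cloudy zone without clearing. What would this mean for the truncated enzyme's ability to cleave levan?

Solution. Start with what the plate measures. Unstained levan is visible because it scatters light, and scattering depends on aggregation as well as chain length. Twenty micrograms of purified enzyme is a large dose, capable of reducing the polymer to small sugars and clearing the agar. The truncated enzyme has no signal peptide, so only the little that escapes from leaky or lysed cells reaches the substrate. Even a fully active enzyme might fail to clear under those conditions, however good its blot looks.

Next, account for the cloudiness, which is a change that empty-vector cells did not produce. Ordinary growth could shift the pH and precipitate medium components, but the control cells should do the same. Spreading bacteria could resemble a halo, but laboratory E. coli is unlikely to travel far across ordinary hard agar in one cool night. Misfolded protein or lysis debris would be specific to the clone, yet a small, normally growing spot should release too little to cloud a broad area, and aggregates would stay near their source.

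A broad zone is better explained by something that diffuses and acts catalytically on an abundant material, here levan at 5 g/L. Very large levan forms compact, branched particles that remain dispersed. A limited number of internal cuts can free segments to associate into larger aggregates, increasing turbidity, whereas extensive digestion removes it. The cloudy zone and the clear spot can therefore represent different extents of the same reaction. Synthesis of new polymer is implausible because the plate supplies no sucrose.

The result most likely means that the truncated enzyme still cleaves polymeric levan, so the C-terminal domain is not essential, although it may improve efficiency. I am fairly confident, with the remaining risk that turbidity is indirect evidence. The one check worthwhile is to incubate levan with truncation and empty-vector lysates and look for smaller chains by size-exclusion chromatography.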